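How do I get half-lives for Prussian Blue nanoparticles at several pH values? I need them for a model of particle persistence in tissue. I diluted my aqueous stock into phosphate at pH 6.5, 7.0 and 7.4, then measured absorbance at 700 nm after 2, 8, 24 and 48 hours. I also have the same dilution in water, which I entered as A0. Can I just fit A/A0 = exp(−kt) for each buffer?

Replace A0 before you fit anything. It must be the sample in its own buffer, read immediately after mixing.

These particles change spectrum with pH. On going from water to pH 7.4, the peak slides to a shorter wavelength and sinks by about a fifth within seconds. Acid restores it, so this is not decay. Your equation forces the curve through the water value and absorbs the step into k, making the half-life too short. The transition has a pKa near 6.7, so the step also differs across your buffers and could masquerade as a trend in stability.

Here is how I would rerun it:

1. Equilibrate each buffer at the assay temperature and blank with it.
2. Mix in the stock and read within a minute. This is A0 for that replicate at that pH.
3. Add several readings over the next few minutes. If they decline steeply, extrapolate to the moment of mixing for A0.
4. Collect your later points at the same wavelength, for which 700 nm is fine. Check the pH as you go, especially at 6.5 and 7.0, where drift matters most.
5. Fit the blank-corrected ratios to A(t)/A0 = exp(−kt). If an exponential describes them, the half-life is ln(2)/k. Treat any half-life far beyond your last reading as tentative.

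Leave the water sample out of the fit and keep it as a stability control. Meanwhile, fitting your existing buffer points with a free intercept gives a provisional k, though it cannot resolve faster loss in the first two hours.

The numbers above come from a single formulation, so test yours. Return a fresh aliquot to the stock's pH, correct for dilution, and see whether the spectrum recovers. A shortfall suggests real loss. Avoid ending near pH 5, where albumin-coated particles clump. Finally, your half-lives will describe absorbance, a proxy for the material still intact since mixing.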